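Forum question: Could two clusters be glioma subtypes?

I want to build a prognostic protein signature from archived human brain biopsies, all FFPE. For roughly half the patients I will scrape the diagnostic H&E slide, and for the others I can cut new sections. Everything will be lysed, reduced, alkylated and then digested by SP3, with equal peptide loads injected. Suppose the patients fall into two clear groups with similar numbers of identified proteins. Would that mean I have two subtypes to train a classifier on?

Best answer: Color that plot by staining status before you name any subtypes. With the preparation you describe, FFPE human brain profiles cluster by stain instead of by donor, so your classifier could simply learn whose diagnostic slide was scraped.

Reducing and alkylating H&E-stained material in the lysate, ahead of SP3, costs up to 80% of its peptide yield. Similar identification counts offer no reassurance, because injecting equal peptide amounts conceals the shortfall. Moving the clean-up forward brings yield back to about the unstained level and lets profiles group by donor. I would do the following.

1. Extract the tissue in SDS/Tris, leaving out DTT and iodoacetamide.
2. Bind the proteins to SP3 beads in acetonitrile and finish the washes. Doing this before reduction and alkylation is the change that matters.
3. Resuspend the beads in digestion buffer. As a starting point, use 10 mM DTT for 45 minutes at 50 °C, followed by 20 mM iodoacetamide for 45 minutes at 22 °C in the dark.
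4. Digest with trypsin, and record total peptide recovered before adjusting the loads.

Rehearse this before touching the diagnostic slides, especially if your buffers or staining recipe differ. Cut neighboring sections from a plentiful block, stain one, and divide each lysate between the two orders. Compare yields from equal amounts of tissue.

A stained sample that falls short only in your original order confirms the problem and the fix. No gap means that order is not costing you yield. A gap in both orders suggests either a separate loss or dye disturbing the assay, and you can test for the latter by spiking a peptide standard into each digest.

Then prepare the whole cohort with clean-up first, and look for your subtypes in those data.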